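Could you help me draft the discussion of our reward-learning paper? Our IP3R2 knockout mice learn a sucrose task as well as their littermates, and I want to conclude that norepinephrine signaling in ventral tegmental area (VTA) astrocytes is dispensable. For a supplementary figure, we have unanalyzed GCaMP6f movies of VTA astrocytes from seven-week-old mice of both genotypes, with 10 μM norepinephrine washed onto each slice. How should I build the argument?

Analyze the movies first, because your argument assumes the knockouts are silent. Begin by confirming wild-type responses. This dose can recruit nearly every soma, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious.

Then calculate (F − F0)/F0, with F0 fixed before the drug, and compare maximum, area and shape over the first response minute. Most knockout somata may still respond, with plateaus roughly a third as high as wild-type oscillations. Evidence is thin, so check your traces. Normal learning cannot establish dispensability, which astrocyte-specific receptor knockdown would test more directly.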